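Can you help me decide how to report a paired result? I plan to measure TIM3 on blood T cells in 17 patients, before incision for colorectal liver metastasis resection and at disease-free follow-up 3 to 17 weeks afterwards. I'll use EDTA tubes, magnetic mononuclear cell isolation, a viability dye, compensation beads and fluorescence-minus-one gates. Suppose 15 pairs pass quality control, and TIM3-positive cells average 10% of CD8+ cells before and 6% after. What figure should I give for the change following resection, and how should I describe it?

Let's put the sizes on the board. We go from 10% to 6%, which is 4 percentage points, or 40% of the starting mean. If we collect roughly 10,000 live CD8+ cells per sample, that is 1,000 positive events against 600, with counting errors of about 0.3 points each. Counting noise is far too small to explain the gap.

The more serious question is whether the 3 to 17 week window catches people at different stages of recovery. The main inflammatory response and lymphocyte disturbance after surgery last from days to roughly two weeks, so even our earliest samples should be past the bulk of it. Liver regeneration and healing continue for longer, and could leave some residual effect. But suppose five of our 15 patients were sampled early and they alone produced the fall. They would need to lose 12 points each, more than the average starting value. Lingering activation would also tend to raise TIM3, making the fall look smaller. Variable timing probably adds scatter, and is unlikely to have created the whole change.

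What about processing? TIM3 can be shed, and isolation can alter cell recovery, but both visits use the same method and we measure a fraction within live CD8+ cells. We would need a large, consistent handling difference between visits, and none is indicated.

So we report a mean paired decrease of 4 percentage points, with a 95% confidence interval calculated from the 15 individual differences. We could write: "In 15 evaluable pairs from 17 patients, TIM3-positive cells fell from a mean of 10% of circulating CD8+ T cells before incision to 6% at disease-free follow-up 3 to 17 weeks after resection, a decrease of 4 percentage points (40% relative)." That describes the change following resection, without claiming that tumour removal alone caused it or that T-cell function recovered.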